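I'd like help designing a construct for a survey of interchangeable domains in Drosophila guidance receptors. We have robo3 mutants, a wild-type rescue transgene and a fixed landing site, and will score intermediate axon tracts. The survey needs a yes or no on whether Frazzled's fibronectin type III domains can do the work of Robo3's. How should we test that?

Replacing domains can disturb several activities at once, which misleads when the outcome is pinned on just one. A mutation in the viral protein Rev, for example, overstates the need for self-association because it also upsets nuclear localization.

Something comparable may happen here. In cultured cells, the Frazzled swap that protects Robo1 leaves Robo3 cleavable but without detectable binding to RPTP69d, its helper in surface presentation. Failed rescue couldn't establish a need for shedding.

You, though, are asking only whether the domains are interchangeable. Failure through a lost partner is as valid a "no" as any other. Make the straightforward swap, insert it at your landing site, and score it beside the wild-type transgene.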